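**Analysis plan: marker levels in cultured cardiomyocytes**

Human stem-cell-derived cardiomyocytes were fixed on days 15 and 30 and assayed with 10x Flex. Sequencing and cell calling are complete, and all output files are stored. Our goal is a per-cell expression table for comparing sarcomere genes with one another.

We will inspect individual probes first, because a gene's probes can differ over a hundredfold and one may provide nearly its whole total. From the raw probe matrix, we will compute means across real cells from both days, zeros included. Probes below 20% of their gene's highest mean will be dropped, and the rest averaged per cell before normalization. Simple sums could favor genes with three working probes about threefold over genes with one. Since this adjustment is unvalidated, we will check every conclusion against default sums.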